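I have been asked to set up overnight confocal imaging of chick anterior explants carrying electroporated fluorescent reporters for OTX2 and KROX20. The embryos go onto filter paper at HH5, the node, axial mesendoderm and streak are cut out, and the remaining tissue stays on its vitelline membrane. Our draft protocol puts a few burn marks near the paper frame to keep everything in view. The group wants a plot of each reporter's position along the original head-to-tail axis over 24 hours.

Before I book the microscope, I need to think about the hole that this cut leaves. It splits the neural plate, and burns out by the frame let the extraembryonic tissue spread. Each half can then fold alone, grow forwards, hit its partner and push backwards into the opening. My plot could show OTX2 ending up behind KROX20 simply because the tissue had turned over. A confocal would record that just as faithfully as a fixed stain.

So the preparation has to change, especially at steps 3 and 4.

1. I will cut just ahead of the node and emerging axial mesendoderm, back along both sides of the streak beyond the prospective neural plate, then diagonally outwards and backwards through the area opaca.
2. I will lift out that tissue and clear yolk and saline from the explant and nearby membrane.
3. I will nudge the two sides into contact with an eyelash knife.
4. With a soldering iron at about 250°C, I will burn small spots in the membrane close to the explant, all the way round.
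5. I will check that the edges still meet, note the orientation and image for about 24 hours.
6. I will fix each explant, confirm both markers and co-stain for CHORDIN, plotting positives separately because they may contain node tissue.

I expect a healed midline with OTX2 in front. The support for this is example movies and stains, with no measured inversion rate or burn distance, and closure and confinement have not been tested apart. I will therefore use both, and pilot a distance that holds the seam without scorching. Tightly confined intact embryos will show whether the barrier itself disturbs patterning.

If any reporter domains do swap places, I can run through the movie and look for the collision before interpreting them.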